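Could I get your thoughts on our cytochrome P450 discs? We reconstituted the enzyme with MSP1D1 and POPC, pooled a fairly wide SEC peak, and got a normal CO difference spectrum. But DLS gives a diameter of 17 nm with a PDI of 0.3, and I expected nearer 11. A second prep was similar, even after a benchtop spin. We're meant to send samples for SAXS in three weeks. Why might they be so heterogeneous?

Most likely your wide pool includes a small amount of larger material from the leading edge of the peak. Scattering per particle rises roughly with the sixth power of diameter, so a few oversized discs or aggregates can give 17 nm when most particles are fine. A benchtop spin won't remove them, and the CO spectrum only reports on the haem site. The protruding enzyme also adds size, so 11 to 13 nm would be reasonable.

I'd rerun one prep on a Superdex 200 Increase, collect 0.25 mL fractions, and follow 280 and 417 nm. Measure DLS on individual fractions before concentrating. If the centre gives about 12 nm with a PDI below 0.15 to 0.2, you just need to pool narrowly.

If it's broad throughout, make empty discs alongside. Broad empty discs point to the next likeliest cause, excess lipid or incomplete detergent removal. Try 50, 57 and 65 POPC per MSP1D1, assembling near 4 °C with fresh Bio-Beads overnight. If the empties are good, suspect several P450s per disc or enzyme oligomers, which would also give more haem absorbance relative to A280 at the front of the peak. Solubilise the enzyme fully first and use around ten MSPs per P450. Then remove the empty discs through a tag unique to the enzyme, which you'll want to do for SAXS anyway, as SEC barely separates them.

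If good fractions worsen after concentration or storage, the discs are aggregating afterwards. Concentrate in short spins with mixing, keep at least 100 to 150 mM salt, and test a freeze and thaw before shipping frozen.

Ask now for SEC-SAXS, which separates aggregates immediately before measurement and is your best fallback. It typically needs 50 to 100 µL at around 5 mg/mL, but check with the beamline. Send matched buffer and empty discs too. Three weeks is enough for the rerun, one small screen and a final prep.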